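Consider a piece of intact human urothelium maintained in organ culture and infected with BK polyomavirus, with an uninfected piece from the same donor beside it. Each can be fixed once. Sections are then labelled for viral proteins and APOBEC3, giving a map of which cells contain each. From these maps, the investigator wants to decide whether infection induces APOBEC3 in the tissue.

The two stains report events that happen at different times. Viral proteins accumulate first. Cell damage and apical extrusion follow, and detectable APOBEC3 accompanies that later stage, mostly in adjacent cells lacking viral antigen. As a rough model, therefore:

Induced cells ≈ extrusion foci × responding cells per focus.

Three consequences follow. First, with almost no foci, the product is near zero however many cells contain virus. That can still be the position on day 14. Foci are well developed by about day 21, so fix both pieces then, and verify inclusions, nuclear dissolution and VP1-positive cells leaving an otherwise intact epithelium.

Second, a single section can miss foci, so sample several depths.

Third, counting only infected cells discards most responders. Compare antigen-positive cells, their antigen-negative neighbours and remote cells separately with the uninfected piece.

A zero is thus informative only when late foci exist and a positive control stains. The date itself is thinly supported and may shift with donor, dose or strain, which is why the morphology must be checked.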